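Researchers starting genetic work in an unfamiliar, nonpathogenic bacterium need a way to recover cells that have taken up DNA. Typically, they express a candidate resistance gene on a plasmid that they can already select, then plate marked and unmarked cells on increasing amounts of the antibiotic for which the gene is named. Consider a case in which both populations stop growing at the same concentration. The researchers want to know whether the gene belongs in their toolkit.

**Question 1. What has this experiment established?**

It shows only that those doses of that antibiotic do not distinguish the strains on that agar. Rejecting the gene could waste a good marker, because a related compound or liquid culture may reveal protection. The overall verdict remains open.

**Question 2. How should the follow-up be designed?**

List the analogues the gene should counter, such as carbenicillin alongside ampicillin for a β-lactamase. Titrate each independently against both strains, on shared plates and in broth. Use close steps, for example 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, since the selective range can span less than a doubling. That range extends from the first dose that abolishes control growth to the last that permits marked growth. When the endpoints coincide, test intermediate doses below the shared inhibitory step.

**Question 3. What justifies a final answer?**

Accept a condition once it recovers newly transformed, plasmid-bearing colonies while suppressing cells given no DNA. Dense inocula alone can overstate resistance. Report each drug and medium individually. No analogue is certain to help, so if all fail, move to another gene against the same antibiotic.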